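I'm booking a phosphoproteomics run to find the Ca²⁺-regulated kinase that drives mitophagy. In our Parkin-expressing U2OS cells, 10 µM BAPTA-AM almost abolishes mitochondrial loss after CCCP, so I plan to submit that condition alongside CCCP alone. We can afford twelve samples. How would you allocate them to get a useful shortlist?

Settle the concentration before spending those samples. At 10 µM, BAPTA-AM can shut down bulk autophagy, so your shortlist might reflect that shutdown.

Try vehicle, 2.5, 5 and 10 µM, with and without CCCP. For each, measure flux as normalized LC3-II after bafilomycin A1 (200 nM, 2 h) minus LC3-II without bafilomycin. Choose a concentration that hinders clearance while leaving flux near control. The suggestion of 5 µM comes only from RPE1 cells, so trust your blots.

Then submit six independent pairs. If nothing passes, postpone the run.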